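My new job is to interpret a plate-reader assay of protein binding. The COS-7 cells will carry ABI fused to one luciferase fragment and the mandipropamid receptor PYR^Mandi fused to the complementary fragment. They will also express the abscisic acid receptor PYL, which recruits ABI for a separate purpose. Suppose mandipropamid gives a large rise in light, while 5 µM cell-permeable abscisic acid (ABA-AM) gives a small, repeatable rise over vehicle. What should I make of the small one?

I shouldn't dismiss it as background. In these cells, 5 µM ABA-AM weakly induces ABI binding to PYR^Mandi, which would give just such a signal. It wouldn't tell me whether the engineered pocket binds abscisic acid or the receptor joins PYL–ABI complexes. I'll test each receptor separately as a luciferase fusion against vehicle and both ligands, at our doses and timing. Then I'll try 200 nM ABA-AM as a first fix, checking that PYL still responds enough and retesting with both receptors. Meanwhile, I'll treat the small rise as probable cross-activation.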